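It is easy to read "negative on a plate" as "negative everywhere". Immunologists use a control complex, MR1 loaded with 6-FP, that leaves T cells quiet when stuck to plastic. Given to dendritic cells at high doses, however, it can activate those T cells, for reasons unknown.

Gene-silencing screens have their own restless control. An RNA meant to target nothing can dim the reporter, possibly by silencing a host gene, so candidates that dim it equally seem innocent. In both fields, wells without the reagent expose its activity.

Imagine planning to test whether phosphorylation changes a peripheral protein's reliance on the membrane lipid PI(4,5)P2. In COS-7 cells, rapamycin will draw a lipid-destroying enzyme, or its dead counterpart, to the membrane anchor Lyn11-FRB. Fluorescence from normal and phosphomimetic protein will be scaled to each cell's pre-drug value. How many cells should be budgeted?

Sample size depends on the distance from a reference, and this reference again contains something merely presumed inert. If it acts like the treatment, as the control RNA does, that distance shrinks. Here the suspect is the anchor, and an undersized experiment could miss a real difference.

Lyn11-FRB can itself reduce membrane localization, unnoticed by dead-enzyme controls or pre-drug scaling. The evidence involves one protein, and the cause is unknown. For illustration, if fully released protein scores 15 for localization, lowering the starting score from 36 to 20 cuts the largest possible drop from about 60% to 25%.

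Before fixing numbers, therefore, compare unscaled localization with and without anchor, using free fluorescent protein as the floor. Budget from that range and its scatter. Reserve anchor-free dishes for checking negative results with about 14 hours of the permanently active enzyme 5-phosphatase IV.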